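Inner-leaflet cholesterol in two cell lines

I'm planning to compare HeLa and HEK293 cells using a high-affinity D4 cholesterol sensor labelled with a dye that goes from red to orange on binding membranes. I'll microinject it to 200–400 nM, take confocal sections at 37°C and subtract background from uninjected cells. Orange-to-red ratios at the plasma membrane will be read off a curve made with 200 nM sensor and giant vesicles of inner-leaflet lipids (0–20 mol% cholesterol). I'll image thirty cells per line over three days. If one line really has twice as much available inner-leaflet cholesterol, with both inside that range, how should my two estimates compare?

The main difference between your calibration and your cells is the cytosol. Proteins could bind the sensor or occupy membrane, reducing its apparent affinity, and a polarity-sensitive dye could turn somewhat orange on a protein surface. Subtracting uninjected cells would correct neither effect.

Weaker binding would lower both estimates, but to change your comparison much it would have to differ substantially between lines or greatly alter the curve's shape. These two human lines should have broadly similar cytosolic protein concentrations, and peripheral proteins are unlikely to cover much more membrane in one. A shared orange offset would compress the difference: an offset equivalent to half the lower cholesterol value would turn twofold into about 1.7-fold. That requires substantial off-target signal, which you would see as an orange-shifted cytoplasm compared with sensor in buffer. It is possible, but I wouldn't assume it.

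The variable injected dose worries me less. At 300 nM, a roughly 2 pL cell holds about 400,000 sensors, against tens of millions of inner-leaflet cholesterol molecules even at 1 mol%. The sensor should barely perturb that pool, and while binding sites are in excess, bound and free signals scale together, so their ratio largely cancels dose.

I would expect the richer line to read roughly twice as high, after converting each ratio through the curve. The raw ratios need not differ twofold, because D4 binding is nonlinear, and readings on a flat part will be imprecise. Trust the relative result more than the absolute mol%, and check the cytoplasmic ratio in the images you already plan to collect.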